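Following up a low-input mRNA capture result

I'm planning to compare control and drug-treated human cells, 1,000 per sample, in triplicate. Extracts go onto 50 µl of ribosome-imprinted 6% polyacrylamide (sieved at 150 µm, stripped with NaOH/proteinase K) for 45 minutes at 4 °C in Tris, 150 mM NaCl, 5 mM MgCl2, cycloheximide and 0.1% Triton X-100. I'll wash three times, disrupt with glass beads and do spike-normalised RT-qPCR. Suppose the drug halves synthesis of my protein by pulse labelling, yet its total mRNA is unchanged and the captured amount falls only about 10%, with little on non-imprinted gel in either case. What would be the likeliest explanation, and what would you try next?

The obvious reading is that the drug reduces translation while leaving most transcripts attached to at least one ribosome. Capture mainly reports that attachment, so an mRNA dropping from eight ribosomes to four could make half as much protein and still be recovered. Slower elongation would look similar.

Free mRNA sticking to the gel could also flatten the difference, but it would have to supply much of your signal. Polyacrylamide is essentially neutral, you wash three times, and the non-imprinted gel retains little. Imprinting could add some RNA affinity, but cavities shaped around ribosomes are unlikely to hold flexible, free mRNA that efficiently.

Next, I would scale up and run sucrose gradients with RT-qPCR across the fractions. A shift towards lighter polysomes would indicate reduced initiation. Maintained or heavier polysomes would point to slowed elongation, which a harringtonine run-off could confirm.

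The first reading holds: your mRNA most likely remains ribosome-bound, with fewer or slower ribosomes on each copy.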